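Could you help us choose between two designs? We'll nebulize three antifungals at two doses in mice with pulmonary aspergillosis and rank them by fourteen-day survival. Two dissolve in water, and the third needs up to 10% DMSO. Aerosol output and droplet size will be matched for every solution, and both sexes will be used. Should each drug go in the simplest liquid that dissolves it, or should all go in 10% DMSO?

Most people would fear that different liquids nebulize differently, but your matching of output and droplet size covers that. The harder issue is the second design's premise that whatever is present in every group can be ignored. A common ingredient may have little effect alongside a small amount of drug and a large effect alongside more. It then reshapes the dose response, and subtracting an ingredient-only group cannot restore it.

Your two soluble drugs would run that risk needlessly. If DMSO suppressed their upper doses, the third could come first undeservedly. Such suppression appears to occur with soluble silver complexes in mice with bacterial pneumonia, where 10% DMSO leaves the high dose doing worse than the low. That rests on thin evidence and has no established mechanism, so for antifungals it is something to check.

Take the first design, because uniform DMSO cannot be trusted to cancel. Keep the soluble drugs in sterile water at both doses, and dilute the third to the lowest DMSO percentage that keeps its upper dose dissolved. Run water and DMSO shams, both infected, at the same time. Then connect the two halves with bridging arms, giving each soluble drug in the DMSO vehicle too. If you must economize, keep the high-dose bridges, since a low-dose one can miss the trouble. Score every arm against its own sham, and if the bridges disagree with the water arms, treat any comparison with the third drug as one between formulations.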